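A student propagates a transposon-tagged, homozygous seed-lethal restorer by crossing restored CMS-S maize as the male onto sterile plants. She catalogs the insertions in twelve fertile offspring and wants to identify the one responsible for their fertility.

**Must all twelve carry it?**

No. New restorers arise at many loci, and pollen selection strongly favors them, so a fertile plant can lack the original.

**Which insertions should she keep?**

She should start with those in at least ten plants, even if some match perfectly. The exception rate is uncertain, so further genotyping should refine that cutoff.

**What should she do with a noncarrier?**

She should confirm it by PCR and cross it to a known CMS-S heterozygote. Normal kernels indicate a new restorer, sparing the candidate. About half defective kernels count against the candidate.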